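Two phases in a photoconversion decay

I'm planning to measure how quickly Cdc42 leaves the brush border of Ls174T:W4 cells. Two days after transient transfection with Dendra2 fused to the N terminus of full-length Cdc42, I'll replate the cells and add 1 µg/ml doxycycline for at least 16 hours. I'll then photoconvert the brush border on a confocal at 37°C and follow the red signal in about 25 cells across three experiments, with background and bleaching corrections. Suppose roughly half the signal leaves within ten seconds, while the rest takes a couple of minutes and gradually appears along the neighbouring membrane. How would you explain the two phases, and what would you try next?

The two phases most likely represent two pools of Cdc42. The fast half is cytosolic or loosely bound protein that escapes into the cell body. The slow half is membrane-anchored protein, retained in the brush border until it diffuses sideways.

Soluble protein clears a region a few micrometres wide within seconds. Prenylated protein moves much more slowly, especially along folded microvillar membrane and while binding effectors, and its arrival in the neighbouring membrane supports lateral escape.

Dendra2 is about as large as Cdc42, so could it be interfering? At the N terminus it leaves the C-terminal lipid anchor free, and such fusions generally retain regulator and effector binding. A fusion that failed to target membranes would not give your slow, spreading pool, so the tag is an unlikely explanation.

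Next, fit two exponentials per cell and compare with free Dendra2 and non-prenylated C188S, which should show essentially only fast loss. Then use R66E to test for RhoGDI extraction, and G12V to see whether activation enlarges the slow pool.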